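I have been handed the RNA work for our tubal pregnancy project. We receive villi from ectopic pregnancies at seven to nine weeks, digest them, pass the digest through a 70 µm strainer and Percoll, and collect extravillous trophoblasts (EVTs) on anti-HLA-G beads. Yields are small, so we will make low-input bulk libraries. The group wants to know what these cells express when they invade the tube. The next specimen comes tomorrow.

My first thought was to lyse whatever comes off the column. But tubal villi are still covered in syncytiotrophoblast, which digestion breaks into multinucleated pieces. These stain weakly for HLA-G and can follow EVTs through every purification step we use. Each probably carries several cells' worth of RNA, so I could mistake their hormone transcripts for an effect of the implantation site.

I will keep the eluate on ice and examine a Hoechst-stained drop, counting several hundred objects. I am looking for bodies roughly 25–80 µm wide with several nuclei in one cytoplasm. Since I need little input, I can then spread the suspension thinly and collect the small, mononucleated cells with a micropipette. Some large bodies will go into a separate reference tube.

After recounting, I will pellet the cells, wash them in cold PBS and lyse them. HLA-G and MMP2 should be high, with CGB transcripts far below the reference. Evidence for this carryover is limited, and tubal tissue may digest differently, so I will inspect every specimen.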